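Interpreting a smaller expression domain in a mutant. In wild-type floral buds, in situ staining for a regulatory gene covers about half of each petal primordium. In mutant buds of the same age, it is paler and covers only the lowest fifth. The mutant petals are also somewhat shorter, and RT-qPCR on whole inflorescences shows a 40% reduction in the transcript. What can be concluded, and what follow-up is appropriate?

You can conclude that the transcript is less abundant in mutant inflorescences and detectable over a smaller fraction of the petal. You cannot yet say that the domain has contracted. If expression normally declines from base to tip, a uniform reduction would push more of it below detection, giving just this paler, shorter patch.

Shorter petals complicate things, because the mutant may be delayed or lack some of the expressing cells. The RT-qPCR cannot separate these possibilities, since it pools organs and stages.

I would repeat the in situ with both genotypes on the same slides, matching buds by landmarks outside the petal and using median sections from at least three plants each. Include a control probe, and develop sister slides for the usual time and two to three times longer. Measure the domain in micrometres, cell numbers and fraction of petal length.

If longer development extends the mutant signal towards halfway, and underdeveloped wild type resembles the mutant, lower expression is the likely explanation. A boundary that stays put as the base darkens supports real restriction, though colour staining may still miss scattered expressing cells beyond it. If that claim is central, check both genotypes for such cells by confocal microscopy, using tyramide-amplified FISH, HCR or single-molecule FISH with Calcofluor to outline the cells. The last two are better for comparing profiles normalized to their peaks. Until then, write that "signal was weaker and detectable over a smaller proximal region."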